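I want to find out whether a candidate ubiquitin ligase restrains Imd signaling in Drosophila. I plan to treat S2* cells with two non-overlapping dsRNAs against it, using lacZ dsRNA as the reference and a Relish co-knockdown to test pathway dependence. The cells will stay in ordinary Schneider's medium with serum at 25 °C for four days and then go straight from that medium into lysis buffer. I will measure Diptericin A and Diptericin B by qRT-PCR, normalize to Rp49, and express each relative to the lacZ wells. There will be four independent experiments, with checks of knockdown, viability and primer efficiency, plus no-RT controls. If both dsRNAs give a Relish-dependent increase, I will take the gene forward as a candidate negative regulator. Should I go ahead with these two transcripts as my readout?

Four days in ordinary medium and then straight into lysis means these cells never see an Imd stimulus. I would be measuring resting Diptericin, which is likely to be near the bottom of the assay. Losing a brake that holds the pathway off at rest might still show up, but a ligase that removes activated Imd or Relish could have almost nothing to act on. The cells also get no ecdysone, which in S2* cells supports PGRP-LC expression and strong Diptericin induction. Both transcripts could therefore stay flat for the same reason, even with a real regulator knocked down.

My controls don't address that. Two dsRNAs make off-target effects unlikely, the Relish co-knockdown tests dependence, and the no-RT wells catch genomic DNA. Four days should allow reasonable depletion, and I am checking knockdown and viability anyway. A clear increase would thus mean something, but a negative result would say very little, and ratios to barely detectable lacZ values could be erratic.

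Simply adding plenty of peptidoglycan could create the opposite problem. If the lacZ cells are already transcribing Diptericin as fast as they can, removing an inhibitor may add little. Reports differ on how often such a ceiling hides a regulator, so it would be worth checking in a strongly challenged sample. Does it apply to mine? Nothing is added to these cells before lysis, so the low baseline leaves both Diptericins ample room to rise. For detecting the loss of a brake on resting signaling, that is an advantage.

It also fits the decision I have set. I will advance the gene on a positive result, and I have no need to declare it irrelevant on a negative one. Regulators that only show up after priming or stimulation can remain a separate question. As for erratic ratios, agreement between two dsRNAs across four independent experiments should separate a real increase from noise, and a glance at the raw Ct values will confirm that the baseline is low and the increase measurable.

I will run the experiment as written with Diptericin A and B. If both dsRNAs raise them and Relish co-knockdown removes the rise, the ligase goes forward as a candidate negative regulator.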